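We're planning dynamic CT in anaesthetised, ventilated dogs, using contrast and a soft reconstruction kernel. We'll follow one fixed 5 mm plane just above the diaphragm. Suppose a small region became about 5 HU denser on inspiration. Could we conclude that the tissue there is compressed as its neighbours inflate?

You'd be comparing one address at two times, possibly with different occupants, and spatial differences can then cancel or reverse a real change. Ship surveys sometimes show cooling where the ocean is warming, probably because the routes have wandered towards colder water.

Your wandering is done by the lung, which slides caudally on inspiration. In pigs, density can rise about 3 HU/mm towards the hila, so incoming tissue makes falls conservative and can create small rises. Your compression might be such an artefact.

Labs' results are mixed, and in dogs this is only a suspicion. Measure the region's cranial density gradient across three simultaneous slices during ventilation, and its caudal displacement by registering volume scans. Subtract their product from your 5 HU. Consider compression only if the rise survives and also appears in tracked tissue.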